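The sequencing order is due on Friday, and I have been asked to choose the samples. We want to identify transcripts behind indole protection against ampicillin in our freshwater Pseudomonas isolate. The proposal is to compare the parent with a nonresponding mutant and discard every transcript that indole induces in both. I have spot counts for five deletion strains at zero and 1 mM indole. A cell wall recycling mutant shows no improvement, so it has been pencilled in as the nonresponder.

The whole subtraction assumes that this mutant cannot be protected, and all I know is that it wasn't at 1 mM. Its useful concentration may be higher or lower than the parent's. If so, it could still induce the protective genes, and I might discard the very transcripts we want. I need an indole curve for each strain before ordering.

I'll begin by setting ampicillin separately for parent and mutant, so that both are strongly and comparably inhibited on agar. That alone won't reveal a moved indole optimum. For that I'll cross each dose, plus a no-ampicillin control, with 0, 0.1, 0.25, 0.5 and 1 mM indole. A mutant that still looks unresponsive also gets 0.05 mM, 2 mM if it tolerates it, and slightly higher and lower ampicillin.

Each indole level goes in its own sealed tub because the vapour is active. I'll score dilution spots at 24 hours every time, as low doses can get used up. Broth MICs would be quicker but can miss protection that is clear on agar.

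For every level, I'll take log10 of the count with ampicillin over the count without, then subtract the zero-indole value. Spots with no colonies are detection limits, and levels that impair growth by themselves get flagged. Patchy survivors need regrowing free of both compounds and retesting for stable resistance.

If protection reproducibly returns anywhere, this strain cannot serve as our nonresponder. A relocated maximum would point to altered dose sensitivity, and a reduced one to a partial contribution. I'll keep the design only if the mutant is flat across tolerated levels and complementation brings protection back.

I can't predict the outcome, since support for these shifts is qualitative and mostly concerns P. aeruginosa with ampicillin. I'll ask to hold the order until the plates are read.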